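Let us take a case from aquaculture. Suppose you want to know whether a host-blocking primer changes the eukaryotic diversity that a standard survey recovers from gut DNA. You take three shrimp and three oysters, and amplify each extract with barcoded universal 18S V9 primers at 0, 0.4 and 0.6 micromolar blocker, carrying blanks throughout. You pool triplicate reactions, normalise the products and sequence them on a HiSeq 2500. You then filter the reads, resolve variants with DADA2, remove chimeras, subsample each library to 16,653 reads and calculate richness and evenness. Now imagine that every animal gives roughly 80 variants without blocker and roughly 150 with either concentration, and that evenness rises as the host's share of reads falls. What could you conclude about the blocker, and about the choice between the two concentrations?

A blocking primer binds host templates and cannot be extended, so host DNA amplifies poorly and other eukaryotes take a larger share of the product. Since sequencing samples that product, every read we save from the host is another chance to detect something else.

We might ask whether 16,653 reads are too few for a fair comparison. At that depth, a variant making up 0.05% of a library should receive roughly eight reads, so we will usually see it, although much rarer ones will be missed. Those omissions would matter if we claimed a complete inventory of the gut. Here we are asking what a standard survey recovers, and we have given every library the same number of reads, with each extract serving as its own control. Losing rare organisms beneath host reads is precisely the limitation the blocker is meant to relieve, and a gain of about 70 variants in all six animals is far beyond subsampling noise.

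We can therefore conclude that the blocker nearly doubles the richness recovered at this depth in both shrimp and oysters. Evenness rises as expected when one dominant sequence is suppressed, reflecting a change in our view of the same gut community. Because 0.6 micromolar recovers no more variants than 0.4, the benefit has levelled off over the range tested, and we would choose 0.4 micromolar, which achieves it with less reagent.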